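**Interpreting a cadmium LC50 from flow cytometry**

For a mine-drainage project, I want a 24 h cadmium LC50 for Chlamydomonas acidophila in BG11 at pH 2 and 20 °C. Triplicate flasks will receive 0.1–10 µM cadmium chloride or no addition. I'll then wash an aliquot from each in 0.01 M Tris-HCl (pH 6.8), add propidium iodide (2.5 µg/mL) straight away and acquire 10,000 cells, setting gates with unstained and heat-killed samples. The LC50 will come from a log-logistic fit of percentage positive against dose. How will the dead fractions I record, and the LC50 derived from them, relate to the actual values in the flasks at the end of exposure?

If your LC50 came out wrong despite good controls, I would look first at the wash. Untreated cells would reveal any general damage from pH 6.8, but would miss killing confined to cadmium-weakened cells. That would have to affect a sizeable share of survivors within minutes to move the midpoint much. It is unlikely, because this alga keeps its cytoplasm near neutral, tolerates near-neutral surroundings, and faces little osmotic change in dilute Tris. The wash also removes acid that would otherwise compromise staining.

The other blind spot is cells that die early and then disintegrate or lose their DNA, which freshly heat-killed cells would not mimic. That would lower the recorded dead fraction and raise the LC50. However, these are walled cells, and less than a day at pH 2 and 20 °C should leave most corpses recoverable with enough nucleic acid to stain. Just keep your gate wide enough to include shrunken, bleached cells.

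I would expect your recorded fractions to track the actual membrane-compromised fractions closely, giving a fair 24 h LC50. Let the fit's lower limit reflect untreated mortality, and if the top dose kills fewer than half, report the LC50 as above 10 µM.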